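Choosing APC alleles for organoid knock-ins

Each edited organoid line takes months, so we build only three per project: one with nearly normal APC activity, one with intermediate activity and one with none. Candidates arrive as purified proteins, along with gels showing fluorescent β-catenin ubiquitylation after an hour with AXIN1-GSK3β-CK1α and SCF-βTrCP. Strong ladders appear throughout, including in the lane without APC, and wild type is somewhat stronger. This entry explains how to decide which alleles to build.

The usual shortcut is to choose from those gels, but it can put a partly active allele in the inactive slot. Fully active AXIN1-bound kinases drive extensive ubiquitylation without APC. If they convert half the substrate, even wild type cannot exceed twofold stimulation. Remeasure with GSK3 partially inhibited before choosing.

1. Mix 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-kinase complex, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. Dephosphorylated substrate makes the signal depend on the kinases in the tube.
2. Pilot wild type and no APC with 0 to 20 µM CHIR-99021 in matched DMSO. Start with 5 mM ATP and sample at 15, 30 and 60 minutes. Partial inhibition suppresses the no-APC reaction more, which makes room for intermediate alleles.
3. Calculate f, the fraction of β-catenin fluorescence above the mono- and di-ubiquitylated bands. Include short chains, because APC shortens chains while modifying more molecules. Avoid the ubiquitin channel, which includes free chains and modified APC.
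4. Maximize f(wild type)/f(no APC) while keeping the baseline measurable and substrate remaining. Try 5 µM and 30 minutes first, expecting roughly sixfold. Evidence for that exact dose is thin, so trust your pilot, and repeat it if ATP or kinase levels change.
5. Run every candidate and both references at that dose in three independent experiments. Calculate [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] to put them on one scale.
6. Use kinase-dead GSK3β as the negative control, since this inhibitor dose leaves the reaction running. Confirm that a phosphodegron blot tracks ubiquitylation and that the order holds at 60 minutes.
7. Choose alleles scoring near one, one half and zero, because the assay resolves broad tiers. Verify each in cells, since defects such as loss of the β-catenin-inhibitory domain go undetected here.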